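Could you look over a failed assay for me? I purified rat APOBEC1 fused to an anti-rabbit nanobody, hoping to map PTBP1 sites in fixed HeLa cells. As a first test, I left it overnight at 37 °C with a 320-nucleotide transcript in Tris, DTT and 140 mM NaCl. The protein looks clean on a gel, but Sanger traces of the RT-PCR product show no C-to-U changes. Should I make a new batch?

Keep this batch and lower the salt. The purified fusion can look dead at just 75 mM NaCl, so a blank at 140 mM is expected even from good protein.

Incubate 1.2 µM enzyme with 0.1 µM RNA in 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM final NaCl. Include what each stock carries in, calculated as stock salt concentration × added volume / reaction volume. Allow 16 hours at 37 °C, because cooling to 25 °C can also erase the signal.

Measure T/(C+T) from sense-strand peak heights against a no-enzyme control. Success means minor T peaks of roughly 25%, especially at unpaired cytosines following A or U.

For the HeLa cells, bind the fusion and wash in ice-cold PBS, which holds editing off reversibly. Then rinse twice in cold low-salt buffer and incubate in it overnight at 37 °C.

These limits rest on one construct, and other labs' results are mixed, so check yours at 20, 50, 75 and 150 mM NaCl.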